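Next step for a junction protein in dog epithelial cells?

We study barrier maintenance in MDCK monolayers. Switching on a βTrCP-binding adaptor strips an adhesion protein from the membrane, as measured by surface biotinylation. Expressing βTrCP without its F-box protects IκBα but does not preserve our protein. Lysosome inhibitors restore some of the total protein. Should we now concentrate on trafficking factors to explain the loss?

Results like these arise from a construct that binds substrates but cannot join the SCF complex, competing with the cell's own βTrCP. It may block proteasomal degradation yet allow lysosomal routing, although that explanation is unsettled and the evidence is limited. A dependent target can thus go unrescued at any tested dose while IκBα is protected.

Before changing direction, eliminate both βTrCP1 and βTrCP2 by CRISPR and confirm each allele by sequencing. Then build one stable rescue line per paralog, because one may not substitute for the other.

For every line, divide the uninduced surface signal by the induced signal. If βTrCP is needed, that number moves toward one in the knockout and climbs with the appropriate paralog. Total protein alone won't tell you whether the surface pool returned.

Test a βTrCP-binding mutant of the adaptor in parallel. It should behave like wild type in the knockout, unless it has also lost another partner, such as a trafficking factor. Set βTrCP aside if removal continues in verified knockouts that rescue a known dependent target.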